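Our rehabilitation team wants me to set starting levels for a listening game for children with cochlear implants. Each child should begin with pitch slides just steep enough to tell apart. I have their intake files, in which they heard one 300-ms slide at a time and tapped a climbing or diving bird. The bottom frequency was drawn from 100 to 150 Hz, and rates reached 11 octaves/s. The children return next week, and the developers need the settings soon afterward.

My settings will only be as good as those thresholds. A child may tap the climbing bird whenever a sound is high, however the frequencies were randomized. Steep dives start highest, so they can be missed, and I could assign the wrong level.

I will split each file by direction and plot accuracy against bottom frequency and rate. Opposing frequency trends, or a drop for steep dives, would reveal answers based on height.

For next week I prefer an odd-one-out retest. The child hears a reference, then a copy and a reversal in random order, all sharing one frequency range, and picks the one that changed. I expect thresholds of roughly 2.5 octaves/s, but that figure has little evidence behind it, so I will bracket each child individually.

I will fit a Weibull curve against log rate for each target direction, allowing generous lapses. The starting level will be where z(P_rising) + z(P_falling) = 0.77, with P the fitted accuracy and z the inverse normal function. Stricter criteria run into children's plateaus. Anyone whose curve never crosses gets flagged as unmeasurable.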